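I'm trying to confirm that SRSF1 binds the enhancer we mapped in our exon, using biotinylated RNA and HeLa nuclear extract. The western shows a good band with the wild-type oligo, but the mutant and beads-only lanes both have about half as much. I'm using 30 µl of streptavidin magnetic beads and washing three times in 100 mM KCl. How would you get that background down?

Your beads-only lane matches the mutant, so most of the background is probably SRSF1 sticking to the beads. I'd change these together:

- Preclear the extract with bare beads for an hour at 4 °C, and block your working beads with 1 mg/ml BSA and 0.1 mg/ml yeast tRNA.
- Drop to 10 to 15 µl of beads, saturated with RNA, to reduce empty surface.
- Wash five times in 200 mM KCl with 0.05% NP-40, moving to a fresh tube for the last wash.

Spin the extract hard just before use and keep magnesium low, since SR proteins precipitate readily. If background persists, compare 150, 250 and 350 mM KCl washes across all three samples, or elute with RNase to leave bead-bound protein behind.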